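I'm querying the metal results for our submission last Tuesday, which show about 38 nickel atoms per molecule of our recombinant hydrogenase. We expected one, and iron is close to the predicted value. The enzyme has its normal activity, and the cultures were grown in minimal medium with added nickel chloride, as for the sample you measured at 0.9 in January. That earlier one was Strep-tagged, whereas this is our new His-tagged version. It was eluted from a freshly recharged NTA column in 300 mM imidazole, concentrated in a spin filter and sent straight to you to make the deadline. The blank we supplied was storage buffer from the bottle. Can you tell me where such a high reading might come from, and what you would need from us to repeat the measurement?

The excess is almost certainly nickel from the freshly recharged column, carried over with the imidazole and bound to the His-tag. Spin concentration doesn't wash it out, and bottled buffer can't correct for it. Normal iron and activity suggest the enzyme is fine.

Please treat an aliquot with 1 mM EDTA for 30 minutes on ice, which should spare the buried active-site nickel. Then desalt twice into buffer without EDTA or imidazole, and recheck activity and protein concentration.

Send us roughly 200 µL at 10 µM or more, with filtrate from a final spin concentration as the blank. Include the original filtrate if you kept it, as high nickel there would confirm carryover. If the reading stays well above one, cleave the tag or use the Strep-tagged version.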